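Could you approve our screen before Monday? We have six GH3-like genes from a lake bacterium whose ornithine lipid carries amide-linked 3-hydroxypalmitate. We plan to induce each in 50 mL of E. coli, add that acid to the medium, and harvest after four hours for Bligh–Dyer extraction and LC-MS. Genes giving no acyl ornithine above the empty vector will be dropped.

What catches my eye is that your substrate must pass through a living cell to reach the enzyme. Cells process what they take up, so adding a compound outside doesn't guarantee its availability inside. You have also picked that compound from the finished product, which needn't reveal what an enzyme handles best.

E. coli turns incoming fatty acids into acyl-CoA, whereas these candidates should want the free acid. An active one can give nothing detectable in cells, perhaps for lack of that acid, and feeding may not rescue it. You could drop all six with the right gene among them.

Please start with lysates, and offer palmitate as well as 3-hydroxypalmitate, in separate tubes. The hydroxy acid can give a very weak signal where palmitate gives a strong one, though the evidence comes from a single enzyme.

Dry 10 µL of 200 mM acid with 100 µL of 0.1% Triton X-100, resuspend in Tris, and sonicate for 20 minutes. Make up to 200 µL with 100 µL extract, 50 mM Tris at pH 8, 5–10 mM ATP, 10 mM MgCl₂ and ornithine, for which 1 mM is a reasonable but untested start. Incubate for 30–60 minutes at 30°C before your extraction, and treat the empty-vector lysate identically.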